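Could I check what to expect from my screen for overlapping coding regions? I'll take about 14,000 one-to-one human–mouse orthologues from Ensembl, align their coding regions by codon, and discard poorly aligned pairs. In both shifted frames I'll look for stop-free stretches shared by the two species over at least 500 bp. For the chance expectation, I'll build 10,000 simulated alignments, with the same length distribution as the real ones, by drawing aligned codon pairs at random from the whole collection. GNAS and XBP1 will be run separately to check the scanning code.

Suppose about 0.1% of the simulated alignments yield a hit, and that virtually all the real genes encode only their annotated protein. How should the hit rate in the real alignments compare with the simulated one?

I first need to ask whether the simulated alignments resemble ordinary genes in the property that matters, which is the local frequency of stops in shifted frames. Drawing codon pairs from the whole collection preserves average codon usage and human–mouse similarity, but it gives every simulated gene nearly average composition. Real mammalian genes vary widely, with third-position GC running from roughly 30% to 90%, and orthologues tend to share that bias.

Since TAA, TAG and TGA are AT-rich, GC-rich genes have far fewer of them in shifted frames. I can size the effect roughly. A 500 bp stretch is about 167 codons. If the chance of a stop in either species is 6% per shifted codon, a given window stays open about three times in 100,000. At 3%, it stays open about six times in 1,000, and at 2%, about three times in 100. Halving the stop frequency therefore raises the chance around 200-fold. AT-rich genes cannot compensate, because their contribution was already almost zero, so the real rate is dominated by a GC-rich tail that the simulation erases.

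I also notice that shifted stops span neighbouring codons, so independent draws lose both neighbour preferences and repetitive, stop-poor regions. That adds to the mismatch, though probably less than composition does. Recovering GNAS and XBP1 would check the scanner without testing either assumption.

I would expect the real hit rate to be well above 0.1%, plausibly by tenfold or more. That means perhaps hundreds of hits against the 14 predicted, concentrated in GC-rich genes, even with virtually no dual coding. I would build the null gene by gene, keeping each protein sequence and shuffling synonymous aligned codon pairs locally, ideally preserving dinucleotides at codon junctions, and judge each hit against its own expectation.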